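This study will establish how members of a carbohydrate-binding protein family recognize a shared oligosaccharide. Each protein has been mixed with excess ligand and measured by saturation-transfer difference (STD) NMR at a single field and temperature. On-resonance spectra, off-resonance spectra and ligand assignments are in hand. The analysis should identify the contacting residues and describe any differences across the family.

A proton in the binding site can be broadened so strongly by exchange that it yields no STD, even at 50-fold ligand excess. Routine normalization would then displace the apparent epitope toward whichever residues remain sharp.

Line shapes will therefore decide how each dataset is analyzed. We will record free ligand at matching buffer, field and temperature, classing already broad signals as undetermined. Before selecting reporters, we will compare all signal widths and heights against each mixture's unfiltered off-resonance spectrum.

Datasets without marked selective broadening will be quantified as (I_off − I_on)/I_off, scaled to the strongest proton. Only these will be compared numerically.

Severe, selective, protein-induced broadening will rule out a percentage map. We will instead annotate broadened protons as probable participants whose STD is unmeasurable, annotate clear STD separately, and interpret both together. "No contact detected" will require sharp lines without STD.

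An exchange mechanism is only inferred from such spectra, so we will test it by raising the ligand excess and varying temperature. Uniform broadening will not count as epitope evidence.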